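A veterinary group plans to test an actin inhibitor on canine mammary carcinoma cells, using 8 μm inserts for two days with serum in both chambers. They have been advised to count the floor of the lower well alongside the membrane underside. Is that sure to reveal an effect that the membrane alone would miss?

No, whether dog cells drop off is unsettled. Human carcinoma cells do in such assays, and actin disruption increases it. Ignoring division and death:

Crossed cells = underside cells + floor cells + floating cells.

Each fall subtracts from the underside while new crossings replenish it, so that term can stay flat as the floor fills. Counting the floor recovers the second term but omits the third.

Inspect control and treated lower wells microscopically on day two. Count both floor and underside unless both groups are nearly free of settled and floating cells.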